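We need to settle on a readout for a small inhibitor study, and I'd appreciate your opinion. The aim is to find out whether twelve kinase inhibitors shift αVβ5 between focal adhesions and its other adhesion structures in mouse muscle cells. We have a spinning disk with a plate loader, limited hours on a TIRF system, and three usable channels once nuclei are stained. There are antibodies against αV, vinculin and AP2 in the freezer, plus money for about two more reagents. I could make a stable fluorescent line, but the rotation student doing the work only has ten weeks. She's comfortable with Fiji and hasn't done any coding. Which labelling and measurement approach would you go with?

I'd stain endogenous αV, vinculin and stonin1 in fixed cells and image them on the spinning disk in glass-bottomed 96-well plates. Stonin1 marks αVβ5 adhesions other than focal adhesions, whereas AP2 would miss much of the large networks, which are mostly clathrin-free. A stable line could eat much of her ten weeks, and overexpression can shift the very distribution you're measuring.

Spend the money on a stonin1 antibody validated for immunofluorescence in mouse cells, and β5 siRNA, since your αV antibody also sees other αV integrins. Reliable antibodies against mouse β5 are scarce. Check that the three primaries have compatible hosts or isotypes before ordering.

Make the main readout the fraction of clustered αV intensity that lies inside vinculin-positive focal adhesions, alongside the fraction in stonin1-positive, vinculin-negative structures. Record total clustered αV, cell area and cell count too, so that adhesion loss or toxicity doesn't masquerade as redistribution. She can build this with Fiji's macro recorder and a little help, or in CellProfiler without coding, keeping threshold rules constant across treatments.

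Borrow some rat-tail collagen I, neutralise it, spread it very thinly and polymerise for 30 minutes at 37°C. Serum-grown C2C12 myoblasts form large networks on this fibrillar coating in one to three days, while vitronectin gives mainly focal adhesions early on and can need about ten days. The timing isn't firmly established, so compare it with vitronectin at about 5 µg/ml at 24, 48 and 72 hours, and pick a condition with both adhesion types.

Use the inner wells, and keep density and differentiation state consistent. Treat for one to two hours at two or three doses, with matched DMSO controls. If you have Y-27632, 10 µM is a useful control for focal adhesion loss. Fix in 4% paraformaldehyde for ten minutes, then take a short stack around the glass at 60x with hardware autofocus. Aim for duplicate wells and about 50 cells per condition in each of three independent experiments, treating the experiment as your replicate.

Allow three weeks for coating, staining and analysis setup, four for the screen, and three for confirming hits by TIRF and testing with the siRNA whether they depend on β5. If stonin1 staining doesn't work by week three, use AP2 and split vinculin-negative αV into AP2-positive plaques and AP2-negative patches. The stable line becomes worthwhile later, when you want to watch the shift happen.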